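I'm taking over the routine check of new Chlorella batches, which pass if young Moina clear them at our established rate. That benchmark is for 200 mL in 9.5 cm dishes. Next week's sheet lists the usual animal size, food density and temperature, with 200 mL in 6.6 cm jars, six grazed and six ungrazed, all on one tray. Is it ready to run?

The pass mark comes from one container and will be applied in another. A standard based on behaviour may not survive that move, because animals respond to the space around them.

These jars take the ratio of water depth to diameter from about 0.3 to 0.9. Moina swims more slowly in such a column and probably meets fewer cells, so I could reject perfectly good algae.

The sheet needs changing, because taller, narrower water lowers clearance even when volume, oxygen and control counts are unchanged. I'll judge next week's batch in the original dishes. If we want the jars for their convenience, I'll run both shapes together on one algal batch, with six grazed vessels and six controls each and identical mixing, and measure the difference before setting any pass mark for jars.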